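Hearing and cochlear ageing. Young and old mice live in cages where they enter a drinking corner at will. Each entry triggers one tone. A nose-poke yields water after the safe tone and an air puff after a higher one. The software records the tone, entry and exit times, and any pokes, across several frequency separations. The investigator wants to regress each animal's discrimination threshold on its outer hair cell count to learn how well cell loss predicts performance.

The regression needs thresholds that reflect hearing. Many fleeting entries are probably not drinking attempts. Scored as withholding, they inflate false alarms, depress d′ and raise thresholds, so restlessness can resemble hearing loss.

First plot safe-visit durations, separating visits with and without pokes. If a distinct early peak contains almost no pokes, place a cutoff just beyond it. Discard all shorter visits, whatever the tone or response. Calculate d′ = z(punished withholding rate) − z(safe withholding rate), where z is the normal quantile, and take the threshold at d′ = 1. Present the regression with filtered and unfiltered thresholds, because some rapid departures are real avoidance.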